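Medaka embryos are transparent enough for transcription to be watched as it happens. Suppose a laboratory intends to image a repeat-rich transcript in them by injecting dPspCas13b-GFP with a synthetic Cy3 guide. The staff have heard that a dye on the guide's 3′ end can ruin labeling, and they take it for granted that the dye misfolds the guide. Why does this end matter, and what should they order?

In zebrafish embryos, Cy3 on the 3′ direct repeat abolishes dPspCas13b labeling. Synthetic guides carrying Cy3, 2′-O-methyl 3′-phosphorothioate or both on the 5′ spacer end outperform unmodified transcribed guides. The dye may reshape the guide so that the protein fails to recognize it, but this is a hypothesis, and medaka need not behave identically. Compare 5′-Cy3, 3′-Cy3 and unmodified guides with one spacer at equal doses, scoring GFP signal-to-noise and verifying spots by single-molecule FISH. Make the 5′-Cy3 guide, with its native repeat, the first candidate.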